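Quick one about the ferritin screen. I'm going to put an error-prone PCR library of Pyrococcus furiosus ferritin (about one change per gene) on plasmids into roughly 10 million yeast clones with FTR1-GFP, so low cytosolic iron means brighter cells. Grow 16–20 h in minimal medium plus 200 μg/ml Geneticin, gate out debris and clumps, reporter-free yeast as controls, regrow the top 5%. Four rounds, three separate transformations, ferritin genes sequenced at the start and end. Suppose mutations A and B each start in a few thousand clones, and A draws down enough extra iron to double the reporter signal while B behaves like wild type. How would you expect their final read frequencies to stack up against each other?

Your mutations each start at roughly 0.03% of the library, so sorting ten million cells samples each thousands of times. If reporter brightness varies about 1.5-fold between cells, doubling it puts roughly half of A cells in the top 5%, against 5% of B cells. That gives about tenfold enrichment per round initially, slowing as bright variants raise the gate.

Host mutants with low iron could also be selected. However, at a rough starting frequency of one in ten thousand or less, they would rarely coincide with either mutation. They could dilute A's final share, but would not consistently favour B across three transformations.

Iron depletion could also slow A. Over roughly eight to ten doublings per round, a 10% growth penalty costs about twofold, well short of the sorting gain. A would need to grow about a third slower to cancel it, which is unlikely for depletion that only doubles the reporter.

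I would expect A to finish far above B in all three transformations, roughly a hundredfold to a few thousandfold. A could reach several percent to tens of percent of reads, depending on competing variants, while B stays near or falls below its starting frequency.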